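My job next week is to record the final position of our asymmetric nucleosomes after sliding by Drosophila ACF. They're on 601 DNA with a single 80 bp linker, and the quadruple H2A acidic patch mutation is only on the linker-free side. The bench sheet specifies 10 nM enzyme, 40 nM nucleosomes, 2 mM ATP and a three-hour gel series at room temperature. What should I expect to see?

I'll probably see centering, but that can be an unfinished reaction. At this little ACF, the later shift toward an end can need overnight to days. That timing comes from one preparation, so ours may differ.

I'll add a 100 nM series to expose both phases, plus a 17-hour sample at 10 nM, with matching no-ATP and wild-type tubes. Disagreement, still-changing bands or too little ACF for the series would mean sampling near 90 hours too. If both hold the center, three hours will do. If only the mutant leaves, and only with ATP, I'll record centering as transient.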